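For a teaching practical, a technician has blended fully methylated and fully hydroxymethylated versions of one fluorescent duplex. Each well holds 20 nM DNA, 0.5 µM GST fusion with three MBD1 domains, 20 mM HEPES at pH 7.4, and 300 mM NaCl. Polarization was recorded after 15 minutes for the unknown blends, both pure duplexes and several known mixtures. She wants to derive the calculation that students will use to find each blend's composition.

Ordinary interpolation between the standards is appropriate, as the origin of the signal shows.

Begin with one kind of duplex. It tumbles quickly when free and slowly when bound. With excess protein at concentration C, its bound fraction is b = C/(C + K), where K is the dissociation constant. Its anisotropy is therefore Afree + b(Abound − Afree), provided binding leaves the dye's brightness unchanged.

Next, call the resulting values AM for pure methylated DNA and AH for pure hydroxymethylated DNA. Protein greatly outnumbers DNA, so the two species barely compete. A blend with methylated fraction x then gives A = xAM + (1 − x)AH, which rearranges to x = (A − AH)/(AM − AH).

This expression requires AM and AH to differ. That can fail for tandem MBD1 near 150 mM NaCl, where nonspecific electrostatic binding probably overwhelms recognition of the methyl groups. These wells, however, contain 300 mM NaCl with 0.5 µM fusion, which already suits this pair of modifications. The technician can proceed with her existing readings.

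1. Convert each polarization P to anisotropy using A = 2P/(3 − P), after dividing mP values by 1,000. Over a modest span, using polarization directly gives nearly the same composition.
2. Average the replicates of each pure duplex to obtain AM and AH.
3. Plot the known mixtures against their methylated fraction. Laboratories have had mixed results with such assays, so use this routine plot to confirm that the response is straight and well above replicate scatter.
4. Insert each unknown's anisotropy into the expression for x. A value midway between the pure standards corresponds to half methylated DNA.
5. Report 100x as the percentage methylated and 100(1 − x) as the percentage hydroxymethylated. Estimate the uncertainty in x by dividing the standard error of A by AM − AH, adding the standards' uncertainty if it is appreciable.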